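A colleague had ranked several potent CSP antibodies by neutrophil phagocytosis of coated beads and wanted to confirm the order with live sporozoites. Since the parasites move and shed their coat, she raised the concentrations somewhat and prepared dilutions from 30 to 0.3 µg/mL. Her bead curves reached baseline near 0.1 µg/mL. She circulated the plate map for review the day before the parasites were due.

The review recommended remaking the dilutions. Her allowance for shedding sounds sensible, but it probably moves the doses in the wrong direction. Potent antibodies can promote strong sporozoite uptake at concentrations more than tenfold below those at which beads stop responding. Even her lowest dose could saturate the assay and hide the ranking, while her highest could mix direct killing with phagocytosis.

She should begin at 125 ng/mL and make five successive fivefold dilutions, placing the middle of the series at 1 to 5 ng/mL. All wells need the same volume and parasite count, because depletion matters at these levels, and the same parasite source. She should also include antibody-free wells and, if material allows, confirm coating with anti-human IgG staining.

The reviewer cautioned that the range rests on sparse evidence, so the first plate should guide the second. Uniformly high uptake calls for less antibody, and a curve still rising calls for more, with viability monitored. Her bead ranking remains useful, although close candidates may change places.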